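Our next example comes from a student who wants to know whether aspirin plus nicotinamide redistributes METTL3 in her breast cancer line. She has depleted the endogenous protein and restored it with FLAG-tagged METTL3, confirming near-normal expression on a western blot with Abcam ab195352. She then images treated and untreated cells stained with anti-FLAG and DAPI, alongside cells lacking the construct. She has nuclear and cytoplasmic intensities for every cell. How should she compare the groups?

Some of you will have paused at that catalog number. Remember when it causes trouble. If ab195352 supplies the fluorescence in a fixed cell, the nucleus stains while cytoplasmic METTL3 goes largely unseen. You would then turn to Proteintech 15073-1-AP for localization.

Now look at what supplies her fluorescence. It is anti-FLAG. The Abcam antibody was used only on a western blot, where it recognizes protein from both compartments. Its staining weakness has no route into her images, and she can carry on with the ordinary analysis.

She estimates background in each compartment from the cells lacking the construct. For each expressing cell, she subtracts those backgrounds from the corresponding means and divides the nuclear value by the cytoplasmic value. She then summarizes each independent experiment and compares treated with untreated cultures, plotting the two compartments separately as well.

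If the ratio falls and the cytoplasm brightens, she can conclude that the tagged protein has shifted toward the cytoplasm. The images she already has are suitable for answering that question.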